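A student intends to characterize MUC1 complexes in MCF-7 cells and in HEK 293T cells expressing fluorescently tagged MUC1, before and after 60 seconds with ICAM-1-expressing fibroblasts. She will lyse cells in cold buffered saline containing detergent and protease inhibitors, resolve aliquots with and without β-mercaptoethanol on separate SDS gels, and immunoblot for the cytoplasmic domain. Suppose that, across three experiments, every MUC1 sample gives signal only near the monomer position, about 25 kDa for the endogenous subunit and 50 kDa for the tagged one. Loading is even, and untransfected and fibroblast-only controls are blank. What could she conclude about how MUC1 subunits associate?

She can conclude that the cytoplasmic-domain subunits form no detectable disulfide-linked or other SDS-resistant complexes, before or after 60 seconds of ICAM-1 contact. Noncovalent association remains possible, because SDS disrupts it.

Disulfide-linked homodimers would have run near 50 kDa for endogenous MUC1 and 100 kDa for tagged MUC1, collapsing to monomers on reduction. Could such bonds have broken during handling? That would require nearly complete reduction in every sample, yet cold lysis greatly dilutes cellular reductants, SDS does not cleave disulfides, and separate gels prevent mercaptoethanol from diffusing between lanes. The negative result is therefore credible. Cross-linking intact cells or co-immunoprecipitating differently tagged subunits would address noncovalent association.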